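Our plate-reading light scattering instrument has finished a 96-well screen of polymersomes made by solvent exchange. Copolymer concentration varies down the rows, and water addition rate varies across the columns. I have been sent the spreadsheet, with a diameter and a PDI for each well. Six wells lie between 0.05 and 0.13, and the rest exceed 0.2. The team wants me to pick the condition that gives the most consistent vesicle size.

Most people would sort the PDI column and take the lowest entry. I can use that column to shortlist the six, but their order could be backwards. A plate reader still weights by intensity, so stray aggregates count heavily and small micelles barely register. Even 0.05 does not demonstrate a tight distribution, and taking its square root adds no evidence.

I will prepare enough of all six for electron microscopy and check for mixed morphologies. Next I will request small-angle X-ray scattering at about 1% w/w, with q starting below π/R for mid-membrane radius R. My vesicle fits will need separate Gaussian spreads for radius and wall thickness, an allowance for instrumental smearing, and a corona radius of gyration fixed at √(contour length × Kuhn length/6).

Among the conditions giving only vesicles, I will pick the one with the smallest radius standard deviation relative to its mean. Failing X-ray access, I can size several hundred vesicles from each by cryo-TEM. Today the team gets six unranked candidates, with uniformity marked as unconfirmed.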